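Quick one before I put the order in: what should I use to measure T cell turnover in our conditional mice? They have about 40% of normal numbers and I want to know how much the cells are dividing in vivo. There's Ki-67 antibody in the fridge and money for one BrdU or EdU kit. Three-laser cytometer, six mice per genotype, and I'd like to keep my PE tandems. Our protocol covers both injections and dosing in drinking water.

Buy the BrdU flow kit, with a FITC or APC antibody, and use it alongside your Ki-67. BrdU staining preserves PE tandems, and you can give it in drinking water, which matters because naïve T cells divide too rarely for a short pulse to label many.

I'd give 0.8 mg/ml in the water for seven days, protected from light and replaced every two days or so. Adding 1% sucrose helps if they dislike it, and check that both genotypes drink similarly. An initial 1 mg i.p. injection gives labelling a defined start. Harvest all six per genotype together, taking spleen, lymph nodes and thymus. Stain for viability and surface markers, fix and permeabilise, treat with DNase for an hour at 37°C, then stain BrdU and Ki-67 together. Use a fresh DNase aliquot, since weak digestion is a common cause of failure, and set gates with an identically processed mouse that had no BrdU.

Analyse naïve and CD44-high cells separately within CD4 and CD8, and get absolute counts. Lymphopenic mice usually have proportionally more memory-phenotype cells, which alone raises overall labelling. Some labelled naïve cells will also have divided in the thymus before export, so don't attribute it all to peripheral division. Sort those four subsets from spare unfixed cells and check deletion by genomic PCR too, as the dividing cells may be escapers. When mutants compete poorly, rare undeleted cells can fill the CD44-high gate of either lineage, even in young mice with normal CD44-high frequencies, and their labelling won't reflect mutant turnover.

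EdU is better if you mainly want a snapshot with easier staining, using about 1 mg i.p. two to four hours before harvest. Choose a version sold as PE-compatible, such as Click-iT Plus, because the standard copper reaction damages PE and its tandems. Ki-67 alone is enough if you only need to know whether more cells have recently cycled.

While the kit ships, try the Ki-67 on a little blood using a Foxp3-type buffer. It will preview the result without using up any mice.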